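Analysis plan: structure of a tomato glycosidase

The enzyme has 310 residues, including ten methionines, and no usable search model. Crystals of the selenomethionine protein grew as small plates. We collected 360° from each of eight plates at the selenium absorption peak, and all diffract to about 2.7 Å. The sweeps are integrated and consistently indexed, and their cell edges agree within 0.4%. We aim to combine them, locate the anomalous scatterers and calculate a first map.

We will scale and merge the eight sweeps conventionally in AIMLESS, keeping Friedel mates separate. Batch statistics will guide the removal of damaged frames or any clearly non-isomorphous crystal.

The choice of merging program can become decisive when many crystals are pooled for native sulfur phasing. Bijvoet differences are then only about 1%, small enough for residual scaling errors to bury them, and such data call for local scaling and anomalous weighting in phenix.scale_and_merge. Our crystals, however, contain selenium measured at its peak. Ten sites in 310 residues should give differences of roughly 5%, comfortably above ordinary scaling errors. We therefore need neither special merging nor multiplicity in the hundreds.

The merged intensities will go to SHELXC, and we will cut the substructure search where d″/σ falls to about 1.3. SHELXD will search for ten selenium atoms per molecule, allowing that some may be disordered. We will take a solution from a distinct high-scoring group on the plot of CCall against CCweak, test both hands by density modification, and build into the interpretable map.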